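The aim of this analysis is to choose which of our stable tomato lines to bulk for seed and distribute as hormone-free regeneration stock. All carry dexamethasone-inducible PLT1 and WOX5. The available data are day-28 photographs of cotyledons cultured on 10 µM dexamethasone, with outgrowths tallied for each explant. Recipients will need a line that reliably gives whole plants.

These tallies come from explant-wide induction, which produces many structures that remain globular, so they will not determine the ranking. We will retest each line using alginate beads equilibrated in medium containing 10 µM dexamethasone, placed on the upper cotyledon surface over inducer-free, hormone-free medium. Fewer embryos form this way, but they can yield plants. Cotyledonary embryos will be grown on without inducer, and lines ranked by rooted plants per starting explant, allowing at least eleven weeks. Because bead performance is unquantified, solvent-only beads and dexamethasone plates will serve as comparators.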